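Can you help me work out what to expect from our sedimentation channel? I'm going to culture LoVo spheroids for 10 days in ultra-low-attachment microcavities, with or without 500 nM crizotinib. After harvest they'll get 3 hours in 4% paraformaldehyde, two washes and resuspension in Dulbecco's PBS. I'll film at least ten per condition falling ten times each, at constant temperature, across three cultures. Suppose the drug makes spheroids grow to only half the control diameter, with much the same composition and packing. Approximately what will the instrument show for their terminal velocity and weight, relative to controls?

For spheres of equal density, weight scales with diameter cubed, while Stokes' law makes terminal velocity scale with diameter squared. Halving the diameter should therefore give one eighth of the weight and one quarter of the velocity. Spheroids a couple of hundred micrometres across typically settle at under a millimetre per second, slowly enough for that law to be a good approximation.

Fixation is the step that might disturb this. Paraformaldehyde can change cell volume and let small solutes exchange with the buffer. Because spheroids are only a few percent denser than PBS, a small density shift can noticeably alter their absolute settling speed. To change the ratios, though, fixation would have to affect treated and control spheroids differently. Yours have much the same composition and packing, receive identical processing, and get three hours of fixation, ample for penetration at either size. Any shrinkage or change in excess density should therefore apply by about the same factor to both and cancel. Even a 5% mismatch in diameter would shift the velocity ratio by only roughly 10% and the weight ratio by roughly 15% at equal density, which is small beside fourfold and eightfold differences.

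The simple scaling holds. Expect crizotinib-treated spheroids to fall at about 25% of control velocity, taking four times as long to cover the same distance, and to weigh about 12.5% as much, with nearly the same calculated density.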